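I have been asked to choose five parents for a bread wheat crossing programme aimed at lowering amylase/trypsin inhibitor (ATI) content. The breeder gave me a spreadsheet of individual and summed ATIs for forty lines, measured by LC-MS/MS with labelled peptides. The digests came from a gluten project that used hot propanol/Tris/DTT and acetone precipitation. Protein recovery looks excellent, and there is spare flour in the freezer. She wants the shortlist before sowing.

What catches my eye is that these extracts were made for gluten. That preparation can capture almost all the protein yet give less total ATI than mild bicarbonate. The shortfall falls mainly on 0.19, 0.53 and WASI, while CM types come out about the same. A line rich in dimeric inhibitors could therefore look like a good parent. Because the bias depends on composition, I cannot fix the spreadsheet with one multiplier.

Reports from different labs are mixed, so I will first prepare contrasting lines both ways, in replicate, and examine each inhibitor. If the gap appears, I will remeasure all forty.

Each 50 mg portion needs two 30-minute, room-temperature extractions with 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. I will dry the combined supernatants, take them up in 1:1 Tris (pH 8.5) and 1-propanol, spike in standards, reduce, alkylate, dry and digest overnight with trypsin.

Then I can rank the totals. I will also rank ATI per total protein, so that I do not merely select low-protein parents.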